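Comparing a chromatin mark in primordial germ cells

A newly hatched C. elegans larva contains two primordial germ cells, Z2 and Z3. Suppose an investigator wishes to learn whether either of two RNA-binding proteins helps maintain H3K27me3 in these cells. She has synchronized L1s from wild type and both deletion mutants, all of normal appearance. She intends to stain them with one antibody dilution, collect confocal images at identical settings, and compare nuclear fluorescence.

The comparison requires similar antibody access, which is best sought by digesting every sample to the same visible endpoint. Equal pronase times do not ensure it. Some strains are ready in 7 minutes, others take 15–30, and an occasional strain resists even 30. Genotype is no guide. A time chosen for wild type may leave one mutant impermeable, imitating loss of the mark, and disintegrate the other.

1. Prepare similar packed pellets. About 5 µL is sufficient, and 40 µL is the maximum.
2. Wash in water. Incubate for exactly 2 minutes in 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose).
3. Add 800 µL egg buffer, centrifuge for 1 minute at 16,000 × g, and wash five times in egg buffer.
4. Digest at room temperature in 100 µL of 15 mg/mL pronase E in egg buffer, passing the suspension through a 25-gauge needle a few times per minute.
5. **Examine 1–2 µL from every tube every few minutes. Stop each as soon as fragments and single cells increase.** The cells resemble dust at 100×. Dissociation must remain partial.
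6. To stop, add 900 µL L-15 containing fetal bovine serum and record the time. Centrifuge for 3 minutes at 1,300 × g, wash twice in that medium, and fix.

After staining, confirm that somatic nuclei are labeled. Within single slices, divide each germ nucleus's mean fluorescence by that of the nearest somatic nucleus, and average per worm. This assumes the mutations leave somatic signal unchanged. Absent staining in a strain still intact at 30 minutes is a technical failure.

The timings derive from one laboratory, and their effect on staining has not been systematically tested. Pilot each strain, and check whether its ratios follow digestion time across replicates. Other stages and freeze-crack preparations are not covered.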